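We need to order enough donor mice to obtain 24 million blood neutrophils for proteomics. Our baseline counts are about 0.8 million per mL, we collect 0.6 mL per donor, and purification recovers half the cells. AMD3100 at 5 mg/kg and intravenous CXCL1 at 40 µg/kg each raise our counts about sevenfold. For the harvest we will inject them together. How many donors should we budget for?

The word "together" matters most here. A yield calculation assumes that donors survive until collection, and these doses given simultaneously can quickly kill even wild-type mice. Budget for the tolerated schedule, which is AMD3100 followed 20 minutes later by intravenous CXCL1.

A mobilized count consists of the baseline B plus the cells released. An agent producing fold change F adds B(F − 1). The staggered contributions roughly add, so:

Combined count ≈ B + B(F₁ − 1) + B(F₂ − 1) = B(F₁ + F₂ − 1).

Two sevenfold responses therefore predict 13-fold, within the expected 10- to 14-fold range and just under twice either response alone.

Yield equals baseline × fold × volume × recovery. Using the low end gives 0.8 million × 10 × 0.6 × 0.5 = 2.4 million cells per mouse. You need ten donors, plus pilot animals.

The lethality is sparsely documented and findings vary between labs. Before ordering, check the staggered schedule in a few continuously observed mice, stopping for distress, and sample hourly for three hours to verify the peak yield.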